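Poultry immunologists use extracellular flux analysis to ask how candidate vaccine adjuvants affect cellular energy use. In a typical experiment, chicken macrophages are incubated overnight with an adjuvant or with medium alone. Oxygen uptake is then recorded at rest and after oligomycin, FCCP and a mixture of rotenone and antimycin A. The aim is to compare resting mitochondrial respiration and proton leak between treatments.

Both quantities depend on a background rate, customarily read at the end of the run. That practice assumes the drugs leave the background unchanged. In macrophages carrying many mycobacteria, however, FCCP followed by the final inhibitors can raise it, even beyond the starting oxygen uptake. Subtraction then gives values that are too small or negative. Support for this effect is limited, and whether an adjuvant produces it must be established in a pilot.

For every treatment, including medium alone, prepare six or more wells with the full sequence and as many with solvent replacing FCCP. Use the same plate and timing, and normalize the rates. The traces should coincide until the second injection. If they also coincide after the last, the customary calculation is adequate.

If the FCCP wells finish higher, take each treatment's background from its own solvent wells by averaging their lowest readings after rotenone/antimycin A. Then apply these formulas:

Basal respiration = last resting rate − background

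Proton leak = lowest oligomycin rate − background

Negative results from earlier plates call for a repeat without FCCP. Setting them to zero or dropping them leaves the comparison biased.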